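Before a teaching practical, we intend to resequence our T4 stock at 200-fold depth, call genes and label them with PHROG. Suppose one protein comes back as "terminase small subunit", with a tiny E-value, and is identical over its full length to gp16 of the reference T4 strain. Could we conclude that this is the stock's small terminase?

Sequencing error is no real concern at that depth. What might give one pause is the acceptance of a database name, since a strong score shows membership in a family without showing that the family is properly named.

That can mislead when the name is the only link to the function. The September 2021 release gives the same label to phrog_800, probably wrongly: in Kuttervirus its gene is far from the usual terminase pair, among nucleotide metabolism genes, and its product matches deoxynucleoside kinase structures. Such combined evidence should overrule any family score.

Your conclusion doesn't depend on that link. The protein would be T4 gp16 itself, whose packaging role is established by genetics and biochemistry, and this would hold whatever the database called it. So yes, annotate it as the terminase small subunit, cite its identity to gp16, and go ahead with the practical.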